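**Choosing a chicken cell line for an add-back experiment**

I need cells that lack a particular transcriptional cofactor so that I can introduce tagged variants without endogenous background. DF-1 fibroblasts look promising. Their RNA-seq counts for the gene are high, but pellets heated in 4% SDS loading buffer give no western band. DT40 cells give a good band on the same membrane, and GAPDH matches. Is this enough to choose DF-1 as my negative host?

**Best answer**

Repeat the lysis with and without 300 mM NaCl before you commit to that host. Hot SDS does not guarantee complete recovery, and with so much transcript, your cells may contain protein that the blot misses. Matching GAPDH says nothing about recovery of the cofactor.

Make the salted buffer by replacing 0.6 mL of water with 5 M NaCl per 10 mL. Avoid potassium salts, which precipitate SDS. Prepare two equal, washed pellets from each line and lyse one in each buffer, at roughly 50 µL per million cells. Sonicate and heat them alike, then run equal cell equivalents together. Compare whole, unsaturated bands relative to GAPDH.

If a DF-1 band appears reproducibly and falls after knockdown, the line is a low expresser and will contribute background. The DT40 signal may rise too. In that case, use salt for every sample.

Support for this approach is qualitative and comes from RGC-32 alone, so the gain for your protein is unpredictable. If salt makes no difference, keep your buffer and describe the cofactor as undetectable under those conditions.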